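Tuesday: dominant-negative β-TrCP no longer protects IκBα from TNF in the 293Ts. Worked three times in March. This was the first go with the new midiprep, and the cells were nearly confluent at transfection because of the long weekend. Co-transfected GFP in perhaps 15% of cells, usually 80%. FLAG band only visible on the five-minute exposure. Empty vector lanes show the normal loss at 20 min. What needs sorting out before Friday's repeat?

The transfection needs fixing. With only 15% of cells transfected, the other 85% degrade IκBα normally and hide any protection, and the faint FLAG band fits that. The empty vector lanes show that the TNF and the readout are fine.

Confluence is the likeliest cause, especially as the GFP dropped too. The midiprep comes second, since a dirty prep or a wrong concentration can drag down the whole mix. Today I'll check its A260/280 and A260/230 and run it uncut and digested beside any March DNA, loading equal nominal amounts to reveal a reading inflated by RNA. I'll also send it for sequencing.

For Friday, I need to seed today from a healthy, subconfluent flask, at about 500,000 cells per six-well well, plus a lighter plate so I can pick whichever is at 60 to 70% on Wednesday. If all I have is the overgrown flask, I'll split it today, reseed Wednesday and transfect Thursday, since 24 h is enough in 293Ts.

I'll transfect GFP alone, then GFP with empty vector, the new prep and the March prep if any remains, using the March amounts and paired wells for with and without TNF. If everything is bright, it was the cells. If only the new prep is poor, I'll use the March wells and remake it endotoxin-free. If GFP alone is poor too, I need fresh reagent and an earlier passage. Good GFP with weak FLAG would point to the construct or its concentration.

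I'll check GFP before adding TNF and only go ahead at about 70% or better.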